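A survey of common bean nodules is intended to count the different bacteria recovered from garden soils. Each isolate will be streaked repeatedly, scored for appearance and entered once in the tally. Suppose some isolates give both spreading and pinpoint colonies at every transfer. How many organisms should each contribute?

A colony contains the descendants of every cell that founded it. Two bacteria transferred together can therefore imitate one variable strain. This happens in soybean isolates, so check bean isolates too.

It follows that counting requires separating the founders. Vortex one colony at maximum speed for five minutes in buffered sodium deoxycholate, which has served in practice without being proved necessary. Killing would imitate separation, so use a concentration both types survive. Dilution-plate, wait at least a week, then replate and fingerprint. Count two organisms when both breed true and clearly differ genetically.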